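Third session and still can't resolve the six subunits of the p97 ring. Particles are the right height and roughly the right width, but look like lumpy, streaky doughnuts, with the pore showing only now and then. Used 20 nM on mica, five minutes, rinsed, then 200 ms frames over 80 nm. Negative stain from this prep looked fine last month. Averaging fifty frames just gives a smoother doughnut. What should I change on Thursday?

My best bet is that the rings are rotating or rocking on the mica. That would explain the streaks, and why averaging smooths the subunits away. On Thursday, hold them more firmly by treating fresh mica with 0.05% APTES for three minutes and rinsing before adding protein. Alternatively, try 100 to 200 nM on bare mica so that the rings pack together and steady each other.

Next most likely is that the tip is pushing them or is too blunt. Use 1 to 2 nm free amplitude with the setpoint near 90%, and try 100 ms frames over 40 to 50 nm. If the streaks ease as you raise the setpoint, force was contributing. If packed rings look sharper than isolated ones, it was motion. If stationary rings still lack a pore, change the tip.

The N domains are also mobile, so try 1 mM ADP with magnesium to favour their down position in the plane of the ring. Align frames rotationally as well as laterally before averaging, and don't impose sixfold symmetry, which gives six lobes whatever you feed it.

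The prep is probably fine, given the dimensions and stain. If the rings still won't settle, treat the APTES mica with 0.1% glutaraldehyde and rinse before adding protein, accepting some loss of dynamics.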